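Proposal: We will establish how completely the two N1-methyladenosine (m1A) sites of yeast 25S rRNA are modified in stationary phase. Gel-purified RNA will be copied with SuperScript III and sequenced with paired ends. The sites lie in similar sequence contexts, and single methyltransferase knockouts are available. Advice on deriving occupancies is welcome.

Review: The open step invites a single conversion factor for distinct targets. Such factors preserve the sensitivity of whatever they were fitted to. Some mitochondrial inhibitors, dosed as for human cells, fall well short in mouse melanoma cells, perhaps through a difference in the binding pocket.

A factor fitted to oligonucleotides or to the stronger site would likewise overrate detection wherever the enzyme reads through m1A without error. A mostly methylated site could be published as mostly bare.

Shared context does not guarantee shared detectability, so the authors should not rank sites from reads, even tentatively. I recommend nucleoside LC-MS, with an isotope-labelled standard, on aliquots of the sequenced wild-type and knockout RNA. In each knockout, m1A/A times the adenosines per molecule gives the surviving site's occupancy. The two should sum to the wild-type value within about 10%.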